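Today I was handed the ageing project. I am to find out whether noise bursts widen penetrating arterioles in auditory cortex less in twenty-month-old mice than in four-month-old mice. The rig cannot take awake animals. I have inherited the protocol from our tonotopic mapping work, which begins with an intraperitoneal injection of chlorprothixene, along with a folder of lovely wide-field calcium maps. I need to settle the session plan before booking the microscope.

That chlorprothixene injection stands out, because my endpoint is now vessel diameter. It can nearly abolish evoked dilation while calcium maps look normal, so both ages could appear equally flat. I will drop it entirely and maintain both groups on about 1% isoflurane, which delays dilation but preserves or enhances it. I will search later for the peak and avoid exceeding roughly 1.5%, where responses reportedly shrink. Since the evidence is thin and labs disagree, I will first check that young mice dilate well beyond their silent-trial fluctuations.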